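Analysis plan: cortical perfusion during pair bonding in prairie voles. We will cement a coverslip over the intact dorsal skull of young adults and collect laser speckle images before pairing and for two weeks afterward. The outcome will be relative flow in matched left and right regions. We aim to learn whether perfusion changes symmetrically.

A region pair will be analyzed only where both sides are visible, so the adhesive affects how much data we retain. In mice, cyanoacrylate or Metabond-like methacrylate coverslipped as a single wet layer leaves permanent blind patches. The optical adhesive NOA61 leaves fewer and exposes more surface vessels, for reasons still unsettled. We expect similar patches in voles, but the benefit needs checking here, particularly as findings differ even among mouse laboratories.

NOA61 will go onto clean, dry bone without chemical pretreatment. We will remove bubbles, seat the glass, fill from its margins, and remove remaining bubbles under magnification before curing makes them permanent. With eyes shielded, we will cure at 310–330 nm for two to five minutes, until solid.

Beforehand, fresh surplus vole cadavers will receive about three NOA61 and three conventional windows. A blinded observer will score obscured fraction after one hour, disregarding differences within either method's spread. Unless conventional windows are clearly better, we will proceed with NOA61, confirming vessel visibility weekly in the first live voles.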